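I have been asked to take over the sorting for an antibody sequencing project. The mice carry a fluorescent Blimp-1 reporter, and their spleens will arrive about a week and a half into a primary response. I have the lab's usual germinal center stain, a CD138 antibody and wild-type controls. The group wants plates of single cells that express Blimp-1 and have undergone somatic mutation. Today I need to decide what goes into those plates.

I should keep reporter-bright cells from the B220-positive, IgD-low, CD95-positive gate whatever their GL7 level, and keep reporter-dim cells only when they are GL7-positive.

My habit would be to demand GL7 of everything. However, it seems to disappear as Blimp-1 builds up, so I would lose a mutated population and overrepresent the earliest stages. I cannot know how large that loss is until I measure it here. Could I just ignore GL7? That would let in the GL7-negative dim cells, which are mainly germline and probably extrafollicular.

I therefore need one plot showing both markers. The wild-type germinal center cells will tell me where reporter signal begins, and CD138 will help me see where bright begins. I will also leave out the conventional B220-intermediate, CD138-positive plasma cells, since few are mutated so soon.

The case against the GL7-negative dim group is not well replicated, and sequencing only my chosen cells would never expose a mistake. I will sequence some rejects too, with follicular cells for background error and reporter-negative germinal center cells as my mutated reference.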